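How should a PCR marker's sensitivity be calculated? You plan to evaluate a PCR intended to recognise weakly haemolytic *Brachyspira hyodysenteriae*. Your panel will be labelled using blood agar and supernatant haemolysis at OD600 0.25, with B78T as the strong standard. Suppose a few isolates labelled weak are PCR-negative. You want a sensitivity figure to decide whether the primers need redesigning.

**Possible fault.** The panel's weak group may contain two phenotypes. An isolate that is weak by both your tests can match B78T at OD600 0.55, and counting it as simply weak can distort the sensitivity.

**Remedy.**

1. Regrow all weak-labelled isolates, whatever their PCR result, and harvest at OD600 0.25 ± 0.05 and, crucially, 0.55 ± 0.05. Match B78T and a known weak control to each density. Begin outside the main European weak subclade, with one member for comparison.
2. Measure sheep erythrocyte lysis at 450 nm, with fresh broth and 2% Triton-X controls. Assess each harvest against its own B78T sample.
3. Check any new match for saturation by diluting both supernatants twofold in series until lysis is partial.
4. Where the match holds, a practical rule is to move the isolate to the strong group, tagged weak/strong, and preserve both readings. Otherwise, leave it as weak.

**Calculation.** Divide the number of PCR-positive isolates remaining in the weak group by that group's total. State the grouping rule, and use this figure to decide on redesign.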